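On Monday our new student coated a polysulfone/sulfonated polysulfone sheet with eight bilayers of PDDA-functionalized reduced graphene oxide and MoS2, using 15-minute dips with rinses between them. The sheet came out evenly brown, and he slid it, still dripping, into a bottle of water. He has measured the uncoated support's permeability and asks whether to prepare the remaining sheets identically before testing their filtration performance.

He should add one step. Coatings kept continuously wet can peel off this support in water, because charge attraction alone may not hold them. After the last rinse, each new sheet should spend 10 minutes at 60 °C, and only then go into the bottle. He must avoid drying it completely, which would collapse the support's pores. With his nanosheet polycation, he can expect to lose about a fifth of the permeability. The adhesion benefit has only been judged by eye, so he should compare treated sheets with Monday's for floating film and pale patches.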